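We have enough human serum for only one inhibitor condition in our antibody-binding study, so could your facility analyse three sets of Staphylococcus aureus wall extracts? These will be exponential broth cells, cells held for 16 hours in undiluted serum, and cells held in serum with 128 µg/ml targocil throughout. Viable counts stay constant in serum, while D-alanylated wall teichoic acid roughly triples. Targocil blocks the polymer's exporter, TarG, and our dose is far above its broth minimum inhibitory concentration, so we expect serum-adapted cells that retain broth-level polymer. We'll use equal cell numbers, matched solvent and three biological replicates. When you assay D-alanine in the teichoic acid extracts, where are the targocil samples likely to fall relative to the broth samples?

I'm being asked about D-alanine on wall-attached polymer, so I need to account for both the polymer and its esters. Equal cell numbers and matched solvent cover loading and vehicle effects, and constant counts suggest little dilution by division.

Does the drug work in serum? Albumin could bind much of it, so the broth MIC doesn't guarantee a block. And the cells have changed as well as the medium. The MIC comes from bacteria that must build wall fast enough to divide, whereas these sit at constant numbers while their teichoic acid increases. A drug could slow export enough to halt growth and still let plenty through over 16 hours. With untreated cells reaching three times the starting signal, there's a lot of room between some inhibition and none of the rise.

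I can get as far as that suspicion by thought alone. The actual behaviour had to be measured experimentally: in human serum, targocil at this concentration leaves D-alanylated polymer elevated, while the TarO inhibitors tarocin A1 and tunicamycin can keep it near baseline. That hasn't been tested widely, and I can't assign the difference to albumin or any other mechanism.

So I'd expect your targocil samples to come out above the broth ones. Since you can afford only one inhibitor, I'd choose tarocin A1 at 64 µg/ml, because tunicamycin can also affect peptidoglycan synthesis. Send the same three sets with that substitution, and I'd run the extracts on an alcian blue gel alongside the D-alanine assay to see directly whether the polymer stayed at its starting level.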